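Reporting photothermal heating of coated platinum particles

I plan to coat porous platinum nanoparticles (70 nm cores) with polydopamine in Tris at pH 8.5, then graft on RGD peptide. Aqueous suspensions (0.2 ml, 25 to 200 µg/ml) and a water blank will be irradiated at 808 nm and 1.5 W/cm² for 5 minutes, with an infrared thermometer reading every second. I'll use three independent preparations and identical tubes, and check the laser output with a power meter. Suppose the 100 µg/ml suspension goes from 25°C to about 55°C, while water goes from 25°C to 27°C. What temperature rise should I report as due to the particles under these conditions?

Let's put the two traces side by side. The suspension rises by 30°C and the water by 2°C. Subtracting assumes that the water and tube contribute about the same heating in both, so we should ask what else changes when we add particles.

Volume, tube and incident power are matched, and 20 µg of particles makes no meaningful difference to the heat capacity of 200 mg of water. The particles do shade the liquid behind them, and the hotter sample loses more heat by evaporation, so the background won't cancel perfectly. But the entire background is only 2°C, which leaves an error of roughly a degree at worst. Those heat losses would matter for calculating a conversion efficiency, but here they are part of the conditions under which we measure the rise.

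Next, could the thermometer respond differently to a dark suspension and clear water? It senses thermal infrared, where water is already nearly opaque and highly emissive. Adding 0.01% solids barely changes that, so with the same viewing geometry and the measurement spot within the sample, our readings are comparable.

Finally, could the laser change the absorber while we measure it? An organic dye might bleach, but we would need to lose an appreciable fraction of the absorbance within five minutes. Platinum and polydopamine are robust broadband absorbers, and at this irradiance each particle stays very close to the temperature of the surrounding water. A few minutes at up to 55°C should neither reshape the platinum nor appreciably degrade the coating, and RGD contributes essentially no absorption at 808 nm.

So we take 30 minus 2 and report a rise of about 28°C due to the coated particles, at 100 µg/ml in 0.2 ml after five minutes at 808 nm and 1.5 W/cm², giving both raw rises alongside it.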